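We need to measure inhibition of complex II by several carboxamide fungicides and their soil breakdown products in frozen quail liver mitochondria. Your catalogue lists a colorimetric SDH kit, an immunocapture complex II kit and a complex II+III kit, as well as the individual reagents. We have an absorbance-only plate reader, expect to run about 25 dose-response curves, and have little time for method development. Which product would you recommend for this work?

For this work, I'd recommend the individual reagents for a complex II+III assay: succinate, cytochrome c, cyanide, rotenone and malonate. Carboxamides block the ubiquinone site, so added quinone competes and makes them look weaker, whereas this assay uses the membrane's own. Your 25 curves will take about six plates in duplicate, which usually makes kits expensive.

Colorimetric SDH kits often use an artificial electron carrier that bypasses this site and can miss inhibition. Immunocapture needs added quinone and depends on the antibody recognising quail complex II. The II+III kit is the best ready-made alternative if you have no setup time, provided it accepts your own mitochondria.

Allow a day or two for setup, first testing 2 to 10 µg protein per 200 µL well for a linear rate. Preincubate for 15 minutes at 30°C in 25 mM phosphate, pH 7.4, with 10 mM succinate, 0.5 mM cyanide and 3 µM rotenone, then with your compound. Start with 50 µM oxidised cytochrome c, then read at 550 nm for ten minutes.

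Keep uninhibited activity and DMSO (1% or less) constant, and include vehicle controls, a 20 mM malonate blank and a reference such as carboxin on each plate. Also test the breakdown products without mitochondria, since some phenols and aromatic amines can reduce cytochrome c directly and mask inhibition.

Some carboxamides also inhibit complex III, so retest hits with 20 mM glycerol-3-phosphate replacing succinate. A much higher IC50 points to complex II. If that rate is too low in your liver preparation, use decylubiquinol for a rougher check.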